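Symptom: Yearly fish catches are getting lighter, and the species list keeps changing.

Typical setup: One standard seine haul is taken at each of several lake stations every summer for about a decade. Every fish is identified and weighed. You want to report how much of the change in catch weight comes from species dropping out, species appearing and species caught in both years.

The usual first move is to pool two years, reshuffle the fish while keeping each year's total, and subtract the result as chance. Avoid this, because if all species decline equally, the shuffle reproduces the entire drop and you subtract it away.

Fix: Measure chance inside each haul.

1. From N fish, randomly assign k to half A and the rest to B. Draw k from Poisson(N/2), redrawing if a half is empty.
2. Calculate lost, gained and shared-species weight change from A to B and back. These values are lag zero.
3. Compare years with those same halves, A with A and B with B, from several starting years.
4. Regress each component on lag, including zero, with random effects for station and both years. Fit 1,000 random subsets that use each haul only once, and report medians and central 95% ranges per half-haul.

Losses growing beyond lag zero indicate change, though not necessarily extinction. Schooling can make halves understate noise, and the approach has had little validation, so check it against duplicate hauls.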